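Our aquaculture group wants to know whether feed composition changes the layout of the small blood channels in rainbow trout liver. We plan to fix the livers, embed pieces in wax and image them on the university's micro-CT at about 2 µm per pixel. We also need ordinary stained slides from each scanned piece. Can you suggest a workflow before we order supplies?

Start by finding out what wax can deliver, because outcomes vary from lab to lab. Routine scans may miss these channels, yet refined ones can resolve nuclei in some tissues. Give a slender core a scan lasting hours to days, correct for drift, apply phase retrieval and compare it with a stained slide.

Should the channels stay indistinct, acidify a fixed 3 mm piece for 24 hours in 9.5 mL of 4% formaldehyde with 0.5 mL of glacial acetic acid. Wash it, dehydrate in graded ethanol, snap-freeze and freeze-dry for 24 hours. Scan it dry before rehydrating and embedding. Human liver prepared this way shows sinusoids without stain and still makes good slides. It keeps roughly 30% of its volume, though that number is provisional. Validate trout on spare tissue.

Why would drying help? Tissue may stand out better against air than against wax, but the gain is a visual judgment, and unrefined paraffin technique could account for some of it.

Stay with wax if the channels show. If they do not, use drying provided it reveals them with tolerable shrinkage and sound slides.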